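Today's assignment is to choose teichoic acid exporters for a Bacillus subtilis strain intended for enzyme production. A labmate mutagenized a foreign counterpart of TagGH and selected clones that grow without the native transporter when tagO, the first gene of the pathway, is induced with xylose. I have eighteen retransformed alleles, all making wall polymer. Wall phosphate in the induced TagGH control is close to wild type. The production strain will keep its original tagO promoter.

Hits like mine arise whenever an exporter clears just enough intermediate to keep the selection strain alive. New activities are often weak, so many may sit near that limit. The wall phosphate control used fully active TagGH, and a later bottleneck could be masking a larger difference in precursor supply. Those explanations are unproven, but I cannot read a small output gap as a small step up for my variants. I could lose most of them.

I will look for warning signs by comparing yield per cell mass, colonies and cell shape with wild type and the TagGH control. What settles the choice, though, is growth with native tagO.

In that background I will install inducible tagGH elsewhere and leave it on while swapping each allele into the normal locus, preserving the promoter and ribosome-binding site. All eighteen get dilution plates with and without inducer, as do TagGH and the unmutated foreign exporter. I want healthy colonies and an uninduced-to-induced count ratio near one. Finally, I will remove the inducible copy to rule out leakiness, recheck polymer, and record the two backgrounds separately.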